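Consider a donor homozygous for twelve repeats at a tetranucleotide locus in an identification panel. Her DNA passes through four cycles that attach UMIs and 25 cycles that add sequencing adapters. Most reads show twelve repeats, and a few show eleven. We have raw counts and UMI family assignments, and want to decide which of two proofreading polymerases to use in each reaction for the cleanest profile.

Let B be the fraction of barcoded molecules shortened by strand slippage, and A the chance that an intact molecule's descendant is shortened during adapter PCR. Ignoring reversals and double slips, the raw n−1 fraction is

R = B + (1 − B)A ≈ B + A.

Both terms depend on slippage per copy under that reaction's conditions, so cycle counts alone cannot rank them. Changing the barcoding enzyme can move R more than changing the adapter enzyme.

Consensus outvotes scattered late errors, but an early error can fill a family. Thus

C ≈ qB + rA,

where q and r are the fractions surviving consensus, with q larger. Differences in B therefore persist. Expect stutter to fall roughly threefold while the relative gap between enzymes remains.

Substitution fidelity appears in neither equation, and a DNA-binding domain does not predict B either. SuperFi II can give about double the stutter of Phusion Hot Start II, although both proofread and carry such domains.

That ratio is unexplained and may vary with conditions, so measure it. Barcode the donor's DNA with each enzyme, keeping adapter PCR fixed. Estimate R as eleven-repeat reads over assigned reads, and C likewise from families of at least three reads. Choose the lower C, then optimize the adapter enzyme.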